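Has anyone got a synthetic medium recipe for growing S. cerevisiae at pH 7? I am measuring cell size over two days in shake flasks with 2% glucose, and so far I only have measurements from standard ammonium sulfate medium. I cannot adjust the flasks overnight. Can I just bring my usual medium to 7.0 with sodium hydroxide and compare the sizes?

You would be labeling acid-grown cells as "pH 7", because consuming ammonium pulls the medium down by several units. Going all-urea sends pH upward and can slow growth considerably, while citrate-phosphate at only about 35 mM brings a long lag. Either could distort cell size. Instead, use ammonium sulfate and urea together at 2.5 g/L apiece, which maintains growth and cancels much of the acidification. You then need only 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. Adjust to 7.0, filter-sterilize and check pH at harvest, allowing for up to half a unit's drop.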